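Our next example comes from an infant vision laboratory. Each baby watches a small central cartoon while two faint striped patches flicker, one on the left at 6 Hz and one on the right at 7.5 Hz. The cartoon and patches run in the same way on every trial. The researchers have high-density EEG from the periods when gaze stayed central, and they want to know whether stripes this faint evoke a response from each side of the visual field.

With two lateral patches and two tags, you should pause before choosing electrodes. When an experiment compares attending to a patch with ignoring it, the difference can fall over the ipsilateral hemisphere although the response peaks over the contralateral one. The strongest electrodes can then miss the effect, and you would test the difference across the scalp using cluster-based permutations.

But look at what these babies did. Every trial was the same, and nothing directed their attention left or right. There is no attention contrast to locate. The question is whether a response exists, and that is best answered where the response is large.

So proceed in the ordinary way. Take the posterior electrodes where each patch's response is expected to peak. Discard the first half second of flicker and cut segments containing whole cycles of both tags, for which two seconds will do. Detrend, average the segments in phase with the flicker, and Fourier transform. Then test whether each tag stands above the surrounding frequency bins.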